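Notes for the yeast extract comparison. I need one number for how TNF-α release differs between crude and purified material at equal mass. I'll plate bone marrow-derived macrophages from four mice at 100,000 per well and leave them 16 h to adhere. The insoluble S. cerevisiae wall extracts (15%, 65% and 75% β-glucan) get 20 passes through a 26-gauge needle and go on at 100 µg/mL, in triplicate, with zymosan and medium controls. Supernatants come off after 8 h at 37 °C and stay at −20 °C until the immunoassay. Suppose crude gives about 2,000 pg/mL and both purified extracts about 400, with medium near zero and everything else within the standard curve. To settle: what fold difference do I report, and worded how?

The ratio is 2,000/400, or five, and with medium near zero and the samples within the standard curve, neither background nor assay saturation changes it appreciably.

One concern is that purified glucan might act more slowly, so that sampling at 8 h understates its response. Macrophages normally begin releasing TNF-α within a few hours of contact, and the supernatant accumulates it, so 8 h should capture the main early response. To erase the difference, the purified wells would need to add another 1,600 pg/mL, four times their output so far, while the crude wells added nothing. That is unlikely, and a later change would not invalidate a result stated for 8 h.

The other concern is attribution. Crude material supplies only 15 µg/mL of β-glucan, against 65 and 75 µg/mL, yet gives more TNF-α. This is plausible because purification removes other wall components that stimulate macrophages and cooperate with dectin-1, and it may also alter particle size. Those differences are part of the materials being compared. They would matter for a claim about potency per microgram of glucan, but not for a comparison at equal extract mass.

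Report about fivefold: "At equal extract mass (100 µg/mL), crude yeast wall extract induced approximately fivefold more TNF-α release from mouse bone marrow-derived macrophages over 8 h than either purified extract (about 2,000 versus 400 pg/mL; n = 4 mice)."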